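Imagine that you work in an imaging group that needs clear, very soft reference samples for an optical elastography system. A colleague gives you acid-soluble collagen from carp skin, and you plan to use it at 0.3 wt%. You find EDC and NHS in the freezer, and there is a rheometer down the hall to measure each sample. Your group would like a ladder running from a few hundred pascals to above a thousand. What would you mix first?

Many of you would neutralize the collagen and add equal amounts of the two reagents. But neutralizing grows fibrils that scatter light, and with NHS at half or all of the EDC concentration, you cannot count on stiffness tracking dose linearly.

So start with one mole of NHS per ten of EDC, and keep that proportion in every tube. Leave the collagen at pH 3. Make three mixtures with final EDC at 22, 50 and 100 millimolar, all with the same salt. Mix on ice, pour quickly, set overnight at 25 degrees, and wash six times in PBS, forty minutes a time.

Why those doses? With tilapia collagen, they take you from roughly 150 to 1,500 pascals. Ten millimolar is too little to hold a gel together, and past a hundred the curve flattens out.

Now, you have carp, and I cannot promise that those numbers carry over. Measure your three gels after 24 hours, at the temperature you will use. Check that storage modulus stays above loss modulus across frequencies, then interpolate between adjacent points to fill in your ladder.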